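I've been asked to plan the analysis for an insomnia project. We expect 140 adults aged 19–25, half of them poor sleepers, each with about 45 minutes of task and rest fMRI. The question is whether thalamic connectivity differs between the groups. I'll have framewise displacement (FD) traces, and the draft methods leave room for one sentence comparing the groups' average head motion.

That sentence won't be enough. At this age, how much people move accounts for only about half the variance across FD features. I also need spikiness, frequency content and autocorrelation. I'll compute all these per run, average within person, standardize, and keep about five principal components. Then I'll see whether poor sleepers differ on them, even if the means match. Their influence on connectivity is still uncertain, and adjusting could remove real insomnia variance. So I'll report the thalamic effect twice, first controlling for mean FD and then adding the components.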